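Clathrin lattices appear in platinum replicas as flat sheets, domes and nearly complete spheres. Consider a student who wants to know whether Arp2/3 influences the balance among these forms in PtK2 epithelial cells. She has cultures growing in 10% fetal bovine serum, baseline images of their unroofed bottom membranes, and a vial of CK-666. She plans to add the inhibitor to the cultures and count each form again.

The medium largely determines whether this experiment is informative. Branched actin remains plentiful when CK-666 is given in 2–10% serum, whereas only occasional small networks survive in 0.1%. Treating fully fed cultures thus underestimates the contribution of Arp2/3.

The student should first hold attached cells in 0.1% serum for about 18 hours, then expose them to 200 µM CK-666 for 4 hours without raising the serum. Her reference is a parallel starved culture given matching DMSO, because deprivation alone produces somewhat larger and more numerous flat sheets. An additional fed culture reveals that contribution. Coverslips should pass directly into ice-cold unroofing buffer with phalloidin, as a warm rinse in growth medium restores branches within half a minute.

These conditions rest on qualitative observations, and each experiment needs its own proof of inhibition. She should determine what proportion of lattices contact branched networks in each group's replicas. When controls retain such contacts and most treated lattices lack them, shape counts become interpretable. The expected change is toward flat sheets at the expense of domes and spheres.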